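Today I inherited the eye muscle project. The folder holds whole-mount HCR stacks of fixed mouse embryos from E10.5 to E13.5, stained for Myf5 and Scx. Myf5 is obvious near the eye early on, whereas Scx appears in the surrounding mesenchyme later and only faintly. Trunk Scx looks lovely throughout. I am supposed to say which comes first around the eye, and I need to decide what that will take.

I should call both onsets from HCR on fresh-frozen sections. An intact fixed head can hide weak mesenchymal Scx, so the lag in these stacks may come from the preparation. The bright trunk cannot vouch for the orbit, and a repeat with extra probe would not settle it.

I will freeze unfixed heads, section serially through the orbit, fix the slides, and probe both genes together. I need signal above no-probe controls in adjacent sections from several embryos, going younger until it disappears. If the onsets coincide, I will leave the order open.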